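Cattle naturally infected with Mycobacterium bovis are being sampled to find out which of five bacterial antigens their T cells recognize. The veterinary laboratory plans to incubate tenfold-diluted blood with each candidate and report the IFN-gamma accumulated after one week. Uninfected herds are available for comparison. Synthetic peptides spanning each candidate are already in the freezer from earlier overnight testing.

Accumulated cytokine is roughly the number of responding cells multiplied by their secretion rate, summed over time and less any losses. Overnight, existing effector cells supply it. Across a week, much comes from their expansion and that of memory cells, which requires continuing stimulation. If antigen disappears early, the sum stays small even in an infected animal. Short peptides probably suffer this fate among blood proteases, while intact proteins persist longer.

It follows that the week-long cultures need recombinant protein. Save the frozen peptides for overnight work or isolated mononuclear cells, since extra doses are an untested fix.

Add protein at 5 µg/mL, keeping endotoxin (EU/mg × µg/mL ÷ 1,000) under about 0.1 EU/mL. Run medium, mitogen, a known protein antigen, and a similarly prepared irrelevant protein. Subtract each animal's background on day 7.

Support for this reasoning is slim, comes from human blood, and differs between laboratories. Verify it by testing one established antigen in both forms at both durations in infected and uninfected cattle. Suspect the format if peptides succeed only overnight.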